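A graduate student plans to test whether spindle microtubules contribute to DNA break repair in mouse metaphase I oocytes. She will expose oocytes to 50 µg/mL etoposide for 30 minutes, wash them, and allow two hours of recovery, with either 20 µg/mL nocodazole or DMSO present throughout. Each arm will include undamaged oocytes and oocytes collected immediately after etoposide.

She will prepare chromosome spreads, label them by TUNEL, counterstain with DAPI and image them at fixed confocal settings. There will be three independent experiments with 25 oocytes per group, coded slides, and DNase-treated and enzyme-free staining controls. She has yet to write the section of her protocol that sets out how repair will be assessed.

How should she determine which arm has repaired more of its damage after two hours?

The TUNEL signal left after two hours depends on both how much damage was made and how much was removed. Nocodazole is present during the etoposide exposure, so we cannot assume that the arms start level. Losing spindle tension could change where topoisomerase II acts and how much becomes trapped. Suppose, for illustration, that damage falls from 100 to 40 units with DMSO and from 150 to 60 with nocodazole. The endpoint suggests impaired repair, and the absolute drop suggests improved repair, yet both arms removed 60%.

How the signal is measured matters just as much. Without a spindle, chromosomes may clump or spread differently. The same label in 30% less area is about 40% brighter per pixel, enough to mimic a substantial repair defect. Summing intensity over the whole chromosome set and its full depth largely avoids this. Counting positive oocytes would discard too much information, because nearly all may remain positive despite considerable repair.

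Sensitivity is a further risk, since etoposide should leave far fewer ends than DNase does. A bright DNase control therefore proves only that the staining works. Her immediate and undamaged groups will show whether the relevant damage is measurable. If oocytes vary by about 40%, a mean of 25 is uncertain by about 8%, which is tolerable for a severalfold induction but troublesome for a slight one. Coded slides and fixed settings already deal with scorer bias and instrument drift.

But does a lost signal have to mean a lost break? TUNEL needs an enzyme to reach each DNA end. If broken chromosomes become disorganized during two hours without a spindle, ends could be hidden, and the nocodazole arm would appear to repair better while keeping its damage. Summing intensity cannot recover label that was never added. Her controls could miss this, because the undamaged oocytes lack the breaks and the immediate samples have had little time to change.

She should therefore reserve oocytes from every group for a comet assay, where lysis removes the dependence on enzyme access. Within each arm and experiment, she should subtract the undamaged mean from the immediate and two-hour tail measurements, then divide the two-hour value by the immediate one. The arm with the consistently smaller fraction remaining across the three experiments has repaired more.

She should also score bivalent shape on the coded spreads. Low TUNEL alongside disorganized bivalents and persistent tails would point to undetected damage, and should not be reported as repair.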